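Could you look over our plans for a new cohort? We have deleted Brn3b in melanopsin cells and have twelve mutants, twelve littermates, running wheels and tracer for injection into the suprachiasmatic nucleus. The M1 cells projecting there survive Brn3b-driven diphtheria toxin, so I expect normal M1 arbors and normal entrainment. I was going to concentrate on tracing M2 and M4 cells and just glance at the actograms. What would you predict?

Ablation reduces graded expression to life or death, and those surviving M1 cells contain some Brn3b. Confirm this by fluorescent in situ hybridization in tracer-labeled controls, checking against mutants. Then trace them too. Size falls with Brn3b from M4 to M1, so expect even smaller, simpler M1 arbors.

Record three weeks of running under a 12:12 cycle at 100 lux, and analyze the final eight days. Expect entrainment to persist with lower periodogram peaks, proportionally more daytime running, and earlier, less consistent onsets. The evidence is modest, so let this cohort establish magnitude.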